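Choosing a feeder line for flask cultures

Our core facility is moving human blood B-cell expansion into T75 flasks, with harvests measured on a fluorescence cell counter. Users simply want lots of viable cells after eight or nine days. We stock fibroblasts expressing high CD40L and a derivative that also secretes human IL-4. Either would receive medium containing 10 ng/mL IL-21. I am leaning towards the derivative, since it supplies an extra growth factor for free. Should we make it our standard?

I would standardise on the line that expresses only CD40L. With IL-21 present, feeders that secrete IL-4 could cost you roughly half your harvest. Despite its reputation for keeping B cells alive, IL-4 can lower viability here at just 1 ng/mL, and strong CD40L amplifies the penalty. A flask exposes cells to the same signals as a well, and changing the medium will not stop the feeders making more.

Keep your IL-21 as it is. Without IL-4, high expression should not harm viability. If a user later requests IgE, obtain a low-CD40L line, plate it plentifully, and add soluble IL-4 only at the start, titrating from about 0.1 ng/mL.

Support for this comes from a limited range of feeders in small wells, so verify it at your scale. Split cells from several donors between replicate flasks of both lines at equal feeder density. Compare total live B cells as well as percentage viability, and check an aliquot by CD19 staining, because your counter may include detached fibroblasts.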